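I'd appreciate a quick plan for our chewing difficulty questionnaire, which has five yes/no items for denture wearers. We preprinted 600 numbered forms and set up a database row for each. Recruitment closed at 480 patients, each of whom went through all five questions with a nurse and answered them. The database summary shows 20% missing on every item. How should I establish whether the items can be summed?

The natural first move is to delete the empty rows and run a standard Rasch analysis, and I would do just that.

A figure of 20% missing would concern me if patients had skipped items and somebody had inserted their most probable answers. That makes responses artificially orderly, even after refitting, and a good scale can then fail its fit test much of the time. Your empty cells belong to 120 unused forms. No patient has a missing answer.

Remove those rows and confirm that 480 complete records remain. Estimate the model by marginal maximum likelihood, with the chance of a yes given by p = 1/(1 + exp(δ − θ)) for item location δ and patient impairment θ. Next, apply Q1 to compare each item's actual and predicted counts among patients with similar totals. Calculate scalability H and person separation reliability as well.

Interpret these in the normal way. Adequate fit and reliability support summing the items, while a rejection calls for a closer look at their wording and content.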